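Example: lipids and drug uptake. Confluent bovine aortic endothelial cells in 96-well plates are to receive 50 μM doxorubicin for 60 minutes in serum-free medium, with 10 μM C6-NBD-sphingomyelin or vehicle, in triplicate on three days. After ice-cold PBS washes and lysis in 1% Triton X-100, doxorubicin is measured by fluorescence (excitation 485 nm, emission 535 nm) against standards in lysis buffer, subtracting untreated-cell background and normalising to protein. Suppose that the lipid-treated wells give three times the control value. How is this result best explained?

My first thought is that a short-chain sphingomyelin could enter the plasma membrane and help doxorubicin cross it. Before accepting that, I need to ask what else in the lysate emits light. This lipid carries NBD, which absorbs maximally near 465 nm and emits near 535 nm, almost exactly where the reader is looking. Doxorubicin is excited well at 485 nm, but emits mainly around 560–600 nm, so only the edge of its emission is collected.

Would enough NBD remain to matter? Over an hour the lipid inserts into membranes and is endocytosed, and PBS without albumin removes it poorly. Triton then puts it into micelles, where NBD fluoresces well. It need only contribute twice the weak doxorubicin signal to triple the reading, which is entirely plausible at 10 μM. Neither untreated-cell background nor doxorubicin standards correct for it.

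I also wonder whether the lipid changes the brightness of doxorubicin itself. However, the retained lipid will be swamped by 1% Triton, roughly 16 mM, so the drug's surroundings should be nearly identical in both groups. That could hardly produce a threefold change.

I would attribute the increase most probably to fluorescence from the NBD label. Some real enhancement of uptake may lie underneath, but this reading cannot establish it. I would run cells with the NBD lipid and no doxorubicin, expecting much of the excess to persist, then repeat with unlabelled C6-sphingomyelin and read near 590 nm, or measure doxorubicin by HPLC.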